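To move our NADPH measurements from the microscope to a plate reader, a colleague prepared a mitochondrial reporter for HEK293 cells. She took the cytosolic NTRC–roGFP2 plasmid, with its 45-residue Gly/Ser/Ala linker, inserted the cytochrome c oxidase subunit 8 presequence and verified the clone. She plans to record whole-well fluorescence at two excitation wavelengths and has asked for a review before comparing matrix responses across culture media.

The construct needs revisiting first. With 45 linker residues, this fusion can fluoresce in the cytosol despite carrying a presequence, and a plate reader cannot tell where the light originates. She should rebuild it with 30 residues, which supports mitochondrial targeting and preserves NADPH sensing. The presequence can stay, as there is no evidence that a stronger one, or another linker composition, would help. Support for the shorter design is qualitative, so she should examine both builds under a microscope with a mitochondrial marker before filling any plates.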